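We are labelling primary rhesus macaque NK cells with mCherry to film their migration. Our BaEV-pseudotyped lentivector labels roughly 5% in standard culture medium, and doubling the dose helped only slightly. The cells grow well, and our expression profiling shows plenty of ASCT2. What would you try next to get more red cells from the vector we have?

Your cells express ASCT2, a BaEV receptor, which makes them good candidates for transduction in thickened medium. Add methylcellulose until the whole mixture, including cells and vector, reaches about 3 centipoise, calibrated at 37°C, and wash it out after 24 hours. In human NK cells, expect around fivefold or better, which extra vector or commercial enhancers seldom deliver. Higher viscosity is counterproductive. Macaque cells are an extrapolation, so divide one animal's culture between normal and thickened medium at equal doses, then compare survival and red cell numbers nine days later.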